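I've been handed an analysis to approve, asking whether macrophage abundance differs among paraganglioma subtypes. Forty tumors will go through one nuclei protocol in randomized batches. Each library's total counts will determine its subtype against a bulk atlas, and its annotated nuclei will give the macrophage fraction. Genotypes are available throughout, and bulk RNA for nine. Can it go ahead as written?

Reviewers will ask about processing day, but randomization deals with that.

My own hesitation is that the classifier receives a mixture whose recipe was partly set by sampling and recovery. Such mixtures can be grouped by their incidental ingredients. If I then compare those ingredients between groups, I may simply rediscover how the groups were made.

Here macrophage transcripts enter the totals. A tumor yielding many immune nuclei could be drawn toward immune-rich atlas samples, probably because nuclear proportions don't mirror contributions to bulk RNA. That subtype would then look more infiltrated than it is. Real immune differences don't oblige me to pool, since these subtypes can be recognized from their tumor cells.

I'll ask for one revision: assign subtypes from neoplastic nuclei only, although the atlas is whole tissue. We'll define those by markers and inferred copy number, exclude all normal populations including sustentacular cells, and sum raw counts before normalizing and correcting for platform. Macrophage fractions can still come from the full annotation. Since other groups get mixed results, we'll test both constructions against the nine bulk profiles, and see whether the macrophage association survives with neoplastic-only labels.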